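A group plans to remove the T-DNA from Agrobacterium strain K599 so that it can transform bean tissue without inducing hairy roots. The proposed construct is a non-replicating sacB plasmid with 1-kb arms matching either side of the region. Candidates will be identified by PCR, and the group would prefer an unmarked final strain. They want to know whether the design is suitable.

**1. When would a construct of this kind need replacing?**

It would need replacing if junction PCR never revealed integrants, even though no-DNA plates stayed clear and a replicating control transformed well. Such a failure is known at the T-DNA of Chry5. Extra sucrose cannot produce the missing crossover there, whereas a replicating donor with selectable, colored markers can recover the deletion.

**2. Which detail decides the present case?**

The target is the T-DNA of K599, which conventional exchange with 1-kb arms is known to delete. Difficulty in Chry5 is no reason to abandon a design that works here. Inserting a cassette and excising it with Flp would also add labor and leave an FRT scar.

**3. What should the group do?**

They should introduce the plasmid, select resistant colonies, and verify the first crossover at a junction. After growth without antibiotic and plating on sucrose, primers outside the arms will separate deletions from restored parental copies. Sequencing, a hairy-root assay beside the parent, and a separate reporter test complete the validation. The group should build the construct as proposed.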